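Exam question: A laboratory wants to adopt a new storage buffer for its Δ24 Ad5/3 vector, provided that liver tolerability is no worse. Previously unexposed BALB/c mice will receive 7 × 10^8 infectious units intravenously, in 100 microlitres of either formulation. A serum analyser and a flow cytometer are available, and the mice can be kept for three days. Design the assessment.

Model answer: The claim "no worse" covers the entire period after dosing, whereas a blood test reports only recent damage. Where harm has a fast source and a slow one, two treatments can agree at one time and differ at another.

The fast source here is probably the capsid, which is associated with the death of Kupffer cells, the liver's macrophages. The slow one is linked to viral gene expression in the liver. A final bleed alone could approve a buffer that worsens transient early injury, while an early bleed alone could overlook severe later damage.

I would therefore sample at both 12 and 48–72 hours, including controls given each buffer without virus. I would measure ALT, AST and LDH, record particle doses, and compare formulations at each time by one-way ANOVA with Tukey's test. Extra mice would provide Kupffer cell counts at 12 hours. Because laboratories report different patterns, I would first check the timing with a pilot at 6, 12, 24, 48 and 72 hours. The buffer passes only if both early and late differences fall within a margin agreed beforehand.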